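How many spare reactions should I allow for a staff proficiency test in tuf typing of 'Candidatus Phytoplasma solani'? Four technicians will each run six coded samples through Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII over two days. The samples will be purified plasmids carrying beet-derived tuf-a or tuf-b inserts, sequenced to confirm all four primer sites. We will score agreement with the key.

Your scoring assumes that one assay can read every true positive. Where it can't, the method's gaps get blamed on the operator. With beet taproot extracts, nearly half may fail until rerun with fusAF1/tufBR1 and fusAF2/tufBR1, and tuf-d is miscalled unless TaiI is added.

The failures are unexplained, but they must involve something about the target DNA or the extract around it. Your plasmids supply clean, verified targets with no root extract at all, and contain no tuf-d to miscall.

Keep the standard nested PCR and HpaII at 37°C. Allow 24 sample reactions per round, plus a water blank and tuf-a and tuf-b references for each technician, making 36. Mix enough for 40 to cover ordinary pipetting losses, and score the patterns on 8% polyacrylamide.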